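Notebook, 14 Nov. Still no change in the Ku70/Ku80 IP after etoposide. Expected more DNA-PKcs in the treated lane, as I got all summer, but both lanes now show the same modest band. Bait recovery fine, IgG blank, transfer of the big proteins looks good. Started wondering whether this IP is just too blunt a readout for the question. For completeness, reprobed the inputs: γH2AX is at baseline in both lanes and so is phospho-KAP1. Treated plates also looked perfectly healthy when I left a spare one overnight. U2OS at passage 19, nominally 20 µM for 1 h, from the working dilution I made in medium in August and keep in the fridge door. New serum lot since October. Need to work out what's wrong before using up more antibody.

The etoposide has most likely gone off. With γH2AX and phospho-KAP1 both flat and the cells healthy overnight, there was no damage for the IP to report, so I have no reason to blame the readout. Three months in medium in the fridge door is plenty for the drug to degrade or precipitate.

1. I'll make a fresh 50 mM stock in DMSO, freeze single-use aliquots at −20°C and dilute into warm medium just before use.
2. I'll treat a six-well plate for 1 h with DMSO, the August dilution and fresh drug at 20 µM, each in old and new serum if any old remains. I'll blot lysates only for γH2AX and phospho-KAP1, alongside a summer positive if I have one.
3. If only fresh drug works, I'll bin the August tube and repeat the IP unchanged. Serum is a distant suspect unless the response tracks with the lot.
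4. If fresh drug fails too, I'll try 10 Gy or another direct source of breaks. A response would point to the etoposide supply or low topoisomerase II in overgrown cells. No response means checking phosphatase inhibitors and antibodies, then thawing an earlier vial.

From now on, inputs get checked for γH2AX before any IP antibody goes in. I should also flag the other runs that used this dilution.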